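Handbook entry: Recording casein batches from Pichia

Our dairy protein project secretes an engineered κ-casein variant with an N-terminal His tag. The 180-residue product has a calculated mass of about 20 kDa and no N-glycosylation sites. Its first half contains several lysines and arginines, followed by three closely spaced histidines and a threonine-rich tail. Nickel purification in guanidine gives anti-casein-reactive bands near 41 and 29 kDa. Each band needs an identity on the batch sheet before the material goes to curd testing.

The basic residues lie between the tag and the histidines, with the tail beyond them. One cut could therefore release a tagless fragment that still binds nickel and carries enough O-mannose to run far above 20 kDa. Treat this as a leading candidate for either band.

1. Draw the possible fragments. Mark exposed lysines and arginines, because yapsins can cut after single basic residues. Add likely glycosylated regions and histidine clusters. Binding through such clusters is probable but unproven, and mutating them would test it.

2. Blot with anti-His and anti-casein, including a C-terminally tagged version when available. Capture in guanidine does not demonstrate a tag, and a band showing only the C-terminal tag suggests N-terminal loss. Keep a stained gel, because small pieces may blot poorly.

3. Send both bands for Edman degradation, and never skip the upper one. This provides the strongest evidence. Allow for overlapping starts, and multiply the residues from each start through residue 180 by 110 Da to obtain the maximum polypeptide mass. Use peptide mass spectrometry with nonspecific cleavage to confirm identity only, since leader peptides can represent minor species and long or glycosylated peptides can go unseen.

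4. Perform periodic acid–Schiff staining and a broad-specificity α-mannosidase digest beside an enzyme-only lane. Staining and a downshift support O-mannosylation in this variant. PNGase F cannot remove these sugars. Never size the chain from the digest, which may be incomplete or contaminated with proteases.

5. Repeat the prep with protease inhibitors. If nothing changes, cleavage probably preceded purification. Sequence again after switching to a protease-deficient strain, because a neighbouring cut by another enzyme can give a similar gel.

6. Enter an identity that accounts for the start, both blots, nickel binding and small fragments. Write "full length" only with evidence for both termini. Otherwise, enter the apparent mass, antibody reactivity and "possibly truncated."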